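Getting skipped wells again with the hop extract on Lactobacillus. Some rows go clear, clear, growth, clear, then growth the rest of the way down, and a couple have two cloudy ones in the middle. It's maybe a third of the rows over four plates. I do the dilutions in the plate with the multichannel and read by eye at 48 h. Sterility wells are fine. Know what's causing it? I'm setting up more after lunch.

My best bet is uneven carryover of the extract during the in-plate dilution. Hop resins are poorly soluble in broth, especially acidic MRS, and they form droplets and stick to tips, so the wells don't get a true twofold series.

This afternoon, make the series in DMSO or ethanol in glass vials at 100 times final strength. Add 2 µL of each to 98 µL of broth in the well, mix, then add 100 µL of inoculum. Include a 1% solvent growth control and an uninoculated extract series, and run a few rows the old way for comparison.

Before discarding the old plates, check a few odd wells under the microscope and streak them on MRS. Resin droplets with few cells suggest precipitate, masses of rods mean real growth, and a different organism means contamination. The other causes worth covering are these:

- The multichannel may be delivering or mixing unevenly, particularly if the same rows skip on each plate. Reseat the tips and check it with dye, and for any in-plate dilutions, mix eight to ten times and change tips at each step.
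- The inoculum may be clumpy, or contain a few hop-tolerant cells that break through by 48 hours. Use a fresh culture from a single colony, vortex well, aim for 5 × 10⁵ CFU/mL and keep the reservoir mixed. Read at 24 hours too, since late skips point this way.
- Splashes or condensation may be carrying cells between wells, which clean sterility wells don't fully exclude. Inoculate from low extract concentration to high and keep the plates level.

Use one batch of broth and note its pH, because hop acids become much more active as pH falls. With a single skip, take the MIC above the highest well with growth, and repeat rows with more than one. If skipping persists, move to agar dilution, which copes better with resinous extracts.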